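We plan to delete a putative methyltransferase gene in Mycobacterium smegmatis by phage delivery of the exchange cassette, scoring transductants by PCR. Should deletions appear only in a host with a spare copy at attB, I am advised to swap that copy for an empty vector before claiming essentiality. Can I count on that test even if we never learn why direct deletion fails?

Yes. Removing the spare tests viability whatever blocked recovery, and however you delivered the cassette. It yields a living pdtaS null in your species, where recovery counts alone would suggest essentiality.

Give your verified deletion strain an empty attB vector with a new marker, and give parallel cells an equal amount carrying the gene. Select for that marker alone, wait for slow colonies, and confirm that nulls lack the old marker and any intact gene. Troubleshoot if neither vector swaps in. Otherwise, read similar verified yields as dispensability on that medium, and swaps only with the gene as support for essentiality.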